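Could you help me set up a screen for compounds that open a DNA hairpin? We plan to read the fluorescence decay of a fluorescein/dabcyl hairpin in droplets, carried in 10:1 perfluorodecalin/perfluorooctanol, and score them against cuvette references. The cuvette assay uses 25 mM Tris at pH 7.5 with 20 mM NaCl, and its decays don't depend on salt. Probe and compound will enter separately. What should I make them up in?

Your references come from bulk solution, whereas your samples will sit in tiny volumes wrapped in a second liquid. A boundary like that can affect a probe, and a variable that is irrelevant without it may become important. Bulk tests can't warn you, since they lack the boundary.

For you, that variable is salt. In this carrier, the hairpin's decay is distorted at low salt despite being indifferent to salt in a cuvette. The interface is probably responsible, though nobody has settled how. I can't say whether your decays would run fast or slow, so you could either collect false hits or miss real ones.

Raising the salt removes the distortion, so leave the 20 mM recipe behind. Start with 1 µM hairpin in 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Put the compounds in that buffer too, or mixing will dilute the salt. Before screening, compare droplet and cuvette decays for both the closed hairpin and its annealed duplex. If they disagree, increase the salt in both formats until they converge.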